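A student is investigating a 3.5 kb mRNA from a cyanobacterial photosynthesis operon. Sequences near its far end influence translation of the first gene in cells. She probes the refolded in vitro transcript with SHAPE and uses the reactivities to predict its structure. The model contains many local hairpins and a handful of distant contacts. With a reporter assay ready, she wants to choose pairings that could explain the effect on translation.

Question 1. Where should her candidates come from?

She should sample full-length folds both with and without SHAPE, leaving pairing distance unrestricted. Restraints favor the prevailing refolded structure and can hide transient or protein-assisted contacts, even after extensive sampling or slight parameter changes. She should rank shared, SHAPE-only and thermodynamics-only helices separately by pairing probability and test some of each.

Question 2. Suppose a thermodynamics-only helix uses a highly reactive hairpin loop. Should she demote it?

She should not. A loop exposed in purified RNA may bind a distant partner in cells. Neither reactivity nor a competing local helix excludes that, and repeating the probing would only describe the same state.

Question 3. What would support a candidate?

She should mutate each strand and build the compensatory double. With wild-type activity set to one, the double should clearly exceed both singles and their product. Weak effects deserve retesting under limiting conditions. This check is essential because the selection strategy has limited support and an unknown false-positive rate.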